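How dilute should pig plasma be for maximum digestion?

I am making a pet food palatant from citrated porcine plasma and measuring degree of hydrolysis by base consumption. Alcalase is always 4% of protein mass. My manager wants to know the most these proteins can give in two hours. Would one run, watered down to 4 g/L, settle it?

Best answer: No, because watering down leaves just as much salt and anticoagulant per unit of enzyme. In cattle plasma, small solutes can take about a third off even a dilute reading. That may not transfer to pigs, so check.

Put a portion in 14 kDa tubing and dialyse it cold, changing the distilled water until its conductivity stays near the fresh value. Redetermine protein before diluting or dosing. Digest dialysed and original plasma at 4 and 20 g/L. If dialysis lifts the dilute result, your single run would have understated the proteins' potential.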